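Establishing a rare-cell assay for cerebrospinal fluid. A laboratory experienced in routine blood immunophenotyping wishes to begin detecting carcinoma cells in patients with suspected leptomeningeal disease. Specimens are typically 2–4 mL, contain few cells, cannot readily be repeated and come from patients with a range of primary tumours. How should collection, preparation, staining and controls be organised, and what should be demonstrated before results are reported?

Use a single-tube EpCAM flow assay alongside cytology, designed to minimise cell loss. Agree the split beforehand, request extra volume where possible, and avoid the first, blood-contaminated fraction. Process within an hour, or collect into a validated stabiliser such as TransFix, keeping the cytology portion separate.

Record the volume, spin at 300 to 400 g for 10 minutes and leave about 100 µL. Stain for 20 minutes with EpCAM-PE or APC, CD45 and a nuclear dye that enters intact cells, such as Hoechst 33342. Wash once in buffer with 0.5% BSA, add counting beads and acquire the whole tube. Lyse only bloody specimens.

Check each primary's pathology, since EpCAM-low carcinomas can be missed and melanoma needs other markers, such as MCSP. If you add cytokeratin staining on a slide, direct conjugates can miss weak expressers, including some lung cancers. Unlabelled primaries with a bright, subclass-specific secondary give more signal, but need a CD45 antibody of another subclass and a check that the extra washes do not lose too many cells.

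Run controls on surrogate material: a low-level positive spike, leukocytes alone, and a buffer blank before each patient to exclude carryover.

Before reporting, establish the blank limit with at least 20 non-malignant CSFs, including inflammatory ones. Demonstrate recovery, precision, linearity and detection and quantification limits using roughly 5 to 500 bright and dim cells, then stability and agreement between operators. Compare patient results blind against cytology, MRI and follow-up.

Report cells per mL, event count, volume analysed and blood contamination, with an equivocal category, and state that a negative result does not exclude disease.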